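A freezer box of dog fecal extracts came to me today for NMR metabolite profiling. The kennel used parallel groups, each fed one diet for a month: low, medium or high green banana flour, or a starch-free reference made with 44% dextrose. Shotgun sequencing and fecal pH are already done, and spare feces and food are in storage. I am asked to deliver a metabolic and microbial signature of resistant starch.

My instinct is to contrast each group with the reference, but first I need to know whether those dogs were well. That much dextrose can cause diarrhea, probably by pulling water into the gut. Diarrhea can raise pH, cut short-chain fatty acids (SCFA) by more than half and rearrange the microbiota. NMR and sequencing would record all of it, and I would mislabel it a resistant starch (RS) signature.

My order of work will be this.

1. I'll tabulate stool scores, fecal dry matter, intake and weight change by group. I want 3.5–4 on a scale from 1 (liquid) to 5 (hard). Collected mass won't help, because liquid stool gets lost.
2. I'll have RS assayed in the finished foods, remembering that ground samples may not predict colonic delivery and that glucose-based assays can read dextrose as starch.
3. I'll divide each wet SCFA concentration by the dry matter fraction. That removes dilution, but a sick reference stays unusable.
4. I'll run all six pairwise contrasts. Three similar banana groups, all equally far from the reference, would point toward the reference.
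5. I'll read Shannon diversity beside the clinical notes, since it can rise during diarrhea.
6. If the reference dogs had diarrhea, I'll report that as the likely source of the separation and seek the signature among tolerated diets alone. At low levels, even a fourfold RS range may barely move total SCFA or taxa, which wouldn't prove RS useless. If only one diet was tolerated, the effect is undeterminable. If nobody scored stools, I'll state that diarrhea remains a likely explanation.

For a repeat, I'll propose a pregelatinized starch reference, piloted first because its tolerance is unconfirmed. No safe dextrose level is established, and findings vary between labs, so this kennel's records must decide. Normal stools would ease my concern considerably.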